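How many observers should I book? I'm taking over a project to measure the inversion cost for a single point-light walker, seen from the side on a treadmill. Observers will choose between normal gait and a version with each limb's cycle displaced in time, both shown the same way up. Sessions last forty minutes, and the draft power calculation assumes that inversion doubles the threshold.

That calculation takes an effect size for granted, although our two alternatives differ only in the timing between well-formed parts. Where both remain recognisable, something that hampers recognition may hamper them equally and never show in the score. More observers can't recover an effect that the stimuli don't generate.

In two-person fights with short-lived dots, the doubling belongs to scrambling within limbs. Whole-limb shifts give a ratio near one, probably because the foil still seems human. The evidence is slim and doesn't cover walking, so I can only suspect that we'd fill the calendar and get a misleading null.

Before booking, I'll pilot both schemes on headless, three-limbed walkers, shown for an equal 1.5 seconds. From one set of three offsets, the within-limb version will give all three to each limb's joints in shuffled order, and the control will give one to each entire limb. If the pattern transfers, the ratios should be near two and one, with similar inverted thresholds. I'll then adopt within-limb scrambling and calculate numbers from its pilot ratio and spread.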